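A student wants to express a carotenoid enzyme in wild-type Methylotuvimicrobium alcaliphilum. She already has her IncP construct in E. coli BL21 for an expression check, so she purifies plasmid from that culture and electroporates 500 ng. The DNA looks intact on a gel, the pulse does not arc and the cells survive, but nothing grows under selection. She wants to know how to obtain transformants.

**1. What should she change first, and why?**

She should remake the plasmid in a Dam⁺ Dcm⁺ host such as TOP10 or DH10B. BL21 naturally lacks Dcm methylation, and DNA from Dcm⁻ hosts can fail completely in this recipient, so adjusting the pulse is unlikely to help. The advice against BL21 is inferred from its genotype, and she can check it by pulsing both preparations in parallel.

**2. How should she judge the next attempt?**

She should include a no-DNA control and a known replicating vector from the same new host. If only the known vector works, her construct or its preparation is suspect. Efficiency is colonies / (micrograms of DNA × fraction plated), and colonies need PCR confirmation.

**3. If IncP vectors still establish poorly, will conjugation solve it?**

It may not. The wild type's native plasmid appears to compete with IncP vectors even when they arrive by mating, which takes four to five weeks. She should consider a recipient cured of that plasmid, although the benefit for electroporation is only inferred.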